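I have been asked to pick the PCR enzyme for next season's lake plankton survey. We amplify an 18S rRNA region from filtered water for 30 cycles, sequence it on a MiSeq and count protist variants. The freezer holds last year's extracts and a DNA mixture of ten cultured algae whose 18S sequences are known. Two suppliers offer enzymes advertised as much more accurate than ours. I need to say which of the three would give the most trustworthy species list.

What would put a false variant on that list? A miscopied base could, and that is what advertised fidelity describes, but denoising removes most such errors. My tubes also contain many related templates, so an unfinished strand from one alga can prime on another and become a chimera. Chimera callers miss many of those. An enzyme with better fidelity can make several times more chimeras, which means the brochures cannot settle this. I need to measure chimera formation, and the algal mixture lets me do it.

1. I will amplify the mixture and a few typical lake extracts with all three enzymes at 30 cycles and at lower numbers, say 22 and 26, noting yield and primer dimers before sequencing.
2. From the known algal sequences, I will generate every possible two-parent chimera. I will flag each mixture read that is at least three bases closer to a chimera than to any single reference. My main number is 100 times flagged reads divided by total reads.
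3. I will calculate base errors on the unflagged reads, before and after denoising, so that chimeras do not count as miscopying.
4. I will run our usual chimera caller on the same reads and see what fraction of the flagged ones it catches. A caller that removes little may just be detecting little.
5. I will choose on chimeras, denoised errors and usable yield, then take the fewest cycles that give enough product, since both artefacts build up with cycling.
6. If we change anything, I will establish a new quality baseline before the survey starts.

I cannot assume that a ranking for bacterial 16S holds for our amplicon. My own result will also apply only to each enzyme with the buffer and program I tested. If denoised errors and yields are similar, I will recommend whichever makes the fewest chimeras, even if we already own it.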